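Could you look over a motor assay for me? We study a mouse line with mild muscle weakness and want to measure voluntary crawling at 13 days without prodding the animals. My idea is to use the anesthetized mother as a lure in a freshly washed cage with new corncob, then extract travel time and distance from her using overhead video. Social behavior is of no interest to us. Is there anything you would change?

I would change the bedding. Even with their mother in the cage, most pups of this age may freeze on an entirely clean floor, and your video could make a frozen pup look like a weak one.

1. Save soiled bedding from each litter's cage, matching the collection spot and days since cleaning.
2. Blend 30 cc with 100 cc of new corncob for a standard cage. Distribute it uniformly so that the mother remains the only destination.
3. Keep her position constant, keep her and the waiting pups warm, and film each pup for five minutes.
4. Clean and dry the cage between pups, then refill it with their own litter's blend.
5. Score immobility apart from travel, retain non-arrivals as censored, and account for litter.

This recipe has not been established for your line or as a motor test, so try healthy pups from several litters first. If most stay still, revisit the blend. If they crawl steadily but run out of time, extend the trial. Then use identical settings for all genotypes.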